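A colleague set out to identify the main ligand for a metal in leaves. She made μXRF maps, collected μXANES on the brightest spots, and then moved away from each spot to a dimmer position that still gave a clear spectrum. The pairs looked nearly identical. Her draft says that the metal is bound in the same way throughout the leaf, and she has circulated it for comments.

Pairing hotspots with dimmer positions is the customary test of uniformity, but requiring a clear spectrum can restrict both halves of each pair to enriched tissue. The dilute remainder may contain most of the metal and have a different dominant ligand. More pairs chosen this way would not reveal it.

The essential revision is to compare the hotspots with bulk XANES from matched leaves, measured frozen or intact. She should fit both using the same references and energy scale, then try to reproduce the bulk spectrum as a mixture of her point spectra. Success would support extending her assignment to the leaf overall. Failure would suggest either overlooked metal or a change during preparation. Any statement about the whole leaf should rest on the bulk measurement.

She should also show where her dimmer positions fall on the thickness-corrected intensity histogram. If they are moderately loaded, longer counts or a wider beam can reach lower. Until then, the draft should give speciation and loading for the measured spots and say that the whole-leaf answer is unknown.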